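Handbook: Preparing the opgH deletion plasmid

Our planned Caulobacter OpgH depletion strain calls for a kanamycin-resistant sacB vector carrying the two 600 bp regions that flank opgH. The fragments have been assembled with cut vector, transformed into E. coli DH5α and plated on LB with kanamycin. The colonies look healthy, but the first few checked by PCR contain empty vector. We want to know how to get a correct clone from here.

Empty clones arise when some vector escapes digestion or closes without an insert. It confers the same resistance as the intended plasmid, so the plate holds a mixture, and a few picks can easily miss the right product.

Missing clones mean something different when the cell being engineered is Caulobacter with OpgH under inducible control. That construction can fail in PYE, probably because of its low osmolarity, and it should move to M2G with inducer before anyone screens further. Here the host is a cloning strain of E. coli, and the plasmid carries only flanking DNA. The host's glucan synthesis is untouched, so stay with LB and pick more colonies.

1. Patch about 24 colonies onto LB with 50 µg/ml kanamycin and grow them at 37°C, so that each candidate can be recovered. Leave out sucrose, which kills cells expressing sacB.
2. Run colony PCR with vector primers on either side of the cloning site. Include empty vector as a size reference, because a clone with both arms should give a band about 1.2 kb larger.
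3. Grow two or three positives overnight with kanamycin and purify their plasmids. The spares cover you if one has a mutation.
4. Sequence both arms and their junction, since an error could later be transferred to the chromosome.
5. If nothing is positive, digest fresh vector, gel-purify it and repeat the assembly alongside a vector-only control. The chance of missing a clone of frequency f in n picks is (1−f)^n, so 24 negatives suggest that correct clones make up less than about 12% of the plate.
6. Freeze a verified clone in glycerol at −80°C, so that the later Caulobacter work starts from a known plasmid.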